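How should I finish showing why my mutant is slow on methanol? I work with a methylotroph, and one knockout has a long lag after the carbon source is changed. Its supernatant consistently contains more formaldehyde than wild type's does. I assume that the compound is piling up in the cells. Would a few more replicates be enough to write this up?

More replicates would leave the same ambiguity. Your knockout might be overflowing, or it might just retain metabolites poorly. In the second case it can lag and release several times as much formaldehyde, yet contain a normal amount and survive perfectly well.

Look inside, and check survival at the same time. Set up both strains around OD600 0.2 so that you get usable pellets, and keep lanthanides the same. Every two to three hours until growth resumes, plate dilutions and quickly spin down 5 mL. Take off every drop for formaldehyde and formate measurements. Bead-beat the pellet in a little Tris-saline, cooling between rounds, and spin out the debris. Assay with Purpald followed by periodate, reading at 550 nm against fresh 0.1–100 µM standards. Multiply that concentration by your resuspension volume, then divide by the combined volume of the harvested cells.

If the pool exceeds wild type's own temporary spike while colonies decline, toxicity is plausible. If both stay normal while external formaldehyde and formate run high, consider carbon loss. Report either as an association.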